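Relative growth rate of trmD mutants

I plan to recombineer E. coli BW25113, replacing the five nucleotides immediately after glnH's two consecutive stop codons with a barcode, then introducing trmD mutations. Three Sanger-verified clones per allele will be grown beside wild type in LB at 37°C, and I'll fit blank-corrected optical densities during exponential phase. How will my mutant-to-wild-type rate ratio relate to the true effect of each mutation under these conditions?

The barcode is present only in the mutants, so any cost it carried would be counted against trmD. For that to matter, though, it would have to disturb something that limits growth in LB. A five-base substitution after two stop codons leaves GlnH and the operon's spacing intact. At most, it might modestly alter expression of the glnHPQ glutamine transporter, which cells hardly need in rich medium, where they have abundant peptides and can make their own glutamine. Any effect should be lost in replicate scatter. Your ratio should therefore match each mutation's true effect within measurement error, so that 0.7, for example, means about 30% slower exponential growth.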